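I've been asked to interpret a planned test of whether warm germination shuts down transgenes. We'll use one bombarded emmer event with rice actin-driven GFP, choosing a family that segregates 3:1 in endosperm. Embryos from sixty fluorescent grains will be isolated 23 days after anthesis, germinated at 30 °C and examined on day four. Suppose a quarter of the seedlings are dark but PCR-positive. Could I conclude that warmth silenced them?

My "before" and my "after" would be readings of different tissues. That only measures a change if the tissues would otherwise agree, and possessing the same transgene doesn't guarantee that they use it alike. Here the baseline is endosperm and the outcome is seedling, so any standing difference between them would be booked as an effect of temperature.

And I know which way that difference leans in bombarded emmer. With no treatment at all, and with this constitutive promoter, endosperm promises about a tenth more expressing seedlings than appear. Perhaps that reflects insert silencing or dosage in a triploid tissue; it hasn't been proved. I can't just subtract a tenth, because individual events range from almost no loss to total loss. Nor does the 3:1 ratio rescue me, since something like a fifth of such events segregate differently in embryos. PCR would show that the dark seedlings are carriers, without saying why they are dark. So no, I couldn't blame warmth.

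I need this event's own mismatch rate. I'll ask for more grains, record each endosperm, and assign the embryos at random to our normal temperature or 30 °C, with some from dark grains in each group. On day four I'll calculate, for each temperature, the fraction of positive endosperms that gave dark seedlings. Only a clear excess in the warm group will count as a heat effect, and any further event gets its own control.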